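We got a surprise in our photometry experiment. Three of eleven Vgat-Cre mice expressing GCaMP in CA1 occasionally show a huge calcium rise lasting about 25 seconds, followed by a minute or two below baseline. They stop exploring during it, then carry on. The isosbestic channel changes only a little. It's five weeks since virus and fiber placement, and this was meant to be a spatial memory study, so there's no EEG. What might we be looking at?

These are most likely focal hippocampal seizures, spreading depolarization, or one followed by the other. The huge rise, prolonged suppression and behavioral arrest all fit, and the small isosbestic change argues against movement artifact.

- Fiber injury or heavy GCaMP expression could contribute. Look for gliosis and filled nuclei, and try a 200 µm fiber or three- to tenfold less virus.
- So could the line. Vgat-IRES-Cre mice can be seizure-prone, especially homozygotes with hippocampal implants. Check zygosity and use heterozygotes, or Dlx-driven GCaMP in wild types. Heterozygotes may also be susceptible, so record EEG from some without GCaMP before relying on them.

To confirm, record hippocampal LFP with photometry and video in affected mice, ideally DC-coupled to catch spreading depolarization. Screen all eleven animals' raw traces, since detrending can hide events, and analyze affected mice separately, because either kind of event can impair spatial memory.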